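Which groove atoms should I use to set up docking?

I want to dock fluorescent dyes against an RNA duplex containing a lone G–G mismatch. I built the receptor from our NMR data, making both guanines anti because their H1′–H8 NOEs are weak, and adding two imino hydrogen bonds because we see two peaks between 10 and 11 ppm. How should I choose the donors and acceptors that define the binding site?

Revisit the receptor first, because it may present the wrong base edges. Your observations fit a Hoogsteen pair whose guanines swap syn and anti positions. Swapping smears out the syn NOE, and one of those iminos can be exposed, making it available to a dye. Build both orientations, bonding the anti guanine's imino and amino groups to its partner's O6 and N7. Then lock one orientation experimentally with a single N1-methylguanosine. Look for C8 roughly 4 ppm downfield of anti values, with the surviving iminos nearly unmoved. If that holds, choose docking atoms separately for each orientation.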